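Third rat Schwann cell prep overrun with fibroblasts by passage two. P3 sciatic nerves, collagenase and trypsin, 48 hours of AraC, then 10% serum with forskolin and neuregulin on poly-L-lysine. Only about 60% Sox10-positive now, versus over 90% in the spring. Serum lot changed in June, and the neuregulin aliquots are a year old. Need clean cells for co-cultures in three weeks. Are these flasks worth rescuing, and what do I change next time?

Yes, try one rescue, but start a backup prep now. I suspect weak neuregulin first, then the serum.

1. Incubate suspended cells with anti-Thy1.1 for 30 minutes, then rabbit complement for 30 to 40 minutes at 37°C, pretesting the complement for toxicity. Thy1 panning also works.
2. Replate with fresh neuregulin beta 1 at 10 ng/ml and 2 µM forskolin, reducing serum to 3% to slow fibroblasts.
3. Compare old and new neuregulin in current and spring (or another) serum, counting Sox10-positive cells after four days.
4. Next time, strip the epineurium carefully, start fresh 10 µM AraC the day after plating for 72 hours, and deplete Thy1-positive cells at first passage.

Restain in a week, and switch to the backup if purity is below about 95%.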